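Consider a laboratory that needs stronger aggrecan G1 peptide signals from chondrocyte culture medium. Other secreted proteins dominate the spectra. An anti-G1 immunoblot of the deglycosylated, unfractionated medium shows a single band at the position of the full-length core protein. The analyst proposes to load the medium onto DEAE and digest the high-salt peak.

A peptide reaches the high-salt peak when its parent molecule carries glycosaminoglycans. In heavily proteolysed tissue, such as aneurysmal aorta, enough G1 has been severed from those chains that fractionation weakens its signal. Here the blot places the detectable G1 on full-length aggrecan, so it will travel with the chains, and the proposal is sound.

Load in 150 mM NaCl at pH 7.5, run the gradient and locate the late peak with dimethylmethylene blue. Deglycosylate, trypsinise and measure G1 there. An equal peptide load from the starting medium shows the gain.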